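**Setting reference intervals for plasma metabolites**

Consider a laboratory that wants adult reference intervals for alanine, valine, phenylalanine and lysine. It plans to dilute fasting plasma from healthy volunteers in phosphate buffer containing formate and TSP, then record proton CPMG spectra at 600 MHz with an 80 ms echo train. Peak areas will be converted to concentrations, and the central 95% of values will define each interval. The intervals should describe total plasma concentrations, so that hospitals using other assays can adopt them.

Correct every resolved peak for its excess width before calculating any percentiles. Interaction with plasma proteins broadens metabolite peaks and weakens them in CPMG spectra. Areas alone typically read up to 30% low, while phenylalanine can fall short by a third and lysine by half. Recruiting more volunteers does nothing to remove this bias.

Obtain visible concentrations against a reference such as the added formate. TSP is unsuitable because it loses signal with albumin. Then measure full widths at half maximum, in Hz, in each sample and in well-shimmed, protein-free standards run under matching conditions.

1. Subtract the standard's formate width from the sample's formate width to get the shim term.
2. Subtract that term and the standard's metabolite width from the sample's metabolite width to get the broadening.
3. Calculate total = visible concentration × (0.567 × broadening + 0.9984).

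Expect results within about 10% of the total. Measure any heavily overlapped or missing analyte by another assay, and build the remaining intervals from individually corrected values.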